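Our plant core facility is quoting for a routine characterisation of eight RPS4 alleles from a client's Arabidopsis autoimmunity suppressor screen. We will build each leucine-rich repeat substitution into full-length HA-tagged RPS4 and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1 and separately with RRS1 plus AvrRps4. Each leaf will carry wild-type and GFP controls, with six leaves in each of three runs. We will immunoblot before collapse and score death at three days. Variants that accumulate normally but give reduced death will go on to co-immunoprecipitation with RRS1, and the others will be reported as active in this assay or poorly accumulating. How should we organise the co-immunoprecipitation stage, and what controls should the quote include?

The co-immunoprecipitation needs intact tissue with comparable amounts of protein, whereas both of your scoring combinations are designed to kill the leaf. Under those conditions, wild-type samples would be degrading while inactive variants stayed healthy, which could distort recovery. RPS4 and RRS1 associate before activation, so you can omit the effector and use the resting pair. Wild-type RRS1 should also restrain the death that overexpressed RPS4 can cause in tobacco.

Overexpression could conceal a modest defect that matters in Arabidopsis, but your wording, "active in this assay", already allows for that. Unstable variants are filtered out by the immunoblot, and leaf variation is covered by the within-leaf controls and three runs. None of these concerns justifies enlarging the first stage.

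The more likely risk lies in interpretation. A pull-down reveals a damaged contact best when that contact is what holds two proteins together. These partners touch through several regions, including their TIR domains, so a leucine-rich repeat substitution could disrupt signalling while leaving recovery unchanged. I would expect many of your variants to remain associated, although I cannot predict which. That result would exclude gross loss of association without showing that the complex is correctly arranged. Testing isolated domains might reveal more, but it goes beyond routine characterisation.

I would quote for three independent co-immunoprecipitations of each qualifying HA-tagged variant with RRS1-FLAG, without effector, harvested at the pre-collapse time used for your blots. Pull down on FLAG and probe inputs and eluates for both tags. Each run should include wild-type RPS4 as the positive control and RPS4-HA with FLAG-tagged GFP in place of RRS1 to reveal nonspecific recovery. Compare recovered RPS4 with wild type, allowing for its input and the RRS1 captured, and report association as retained, reduced or undetected. Price this stage per variant, since few or all eight may qualify.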